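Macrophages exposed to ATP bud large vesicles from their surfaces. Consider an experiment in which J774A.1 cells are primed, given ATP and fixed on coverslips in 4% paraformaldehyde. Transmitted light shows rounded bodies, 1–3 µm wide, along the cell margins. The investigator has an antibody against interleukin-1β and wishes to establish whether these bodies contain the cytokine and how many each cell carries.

Permeabilize for 8 minutes at room temperature in PBS containing 0.0015% SDS and 0.0006% Triton X-100. Wash once, gently, and stain without further detergent. The customary 0.1% Triton is unsuitable because fixed vesicles can detach in as little as 0.01% SDS with 0.004% Triton. Even careful staining may remove roughly half, so the final count understates the original number. These concentrations have only narrow support. Verify them by comparing transmitted-light counts before and after staining, and by checking internal signal against no-detergent and isotype controls.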